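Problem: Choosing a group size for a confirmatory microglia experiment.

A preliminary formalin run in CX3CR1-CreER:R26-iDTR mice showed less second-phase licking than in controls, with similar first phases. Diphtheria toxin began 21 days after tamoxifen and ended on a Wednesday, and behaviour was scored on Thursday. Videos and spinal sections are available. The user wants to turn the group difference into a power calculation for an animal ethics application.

Diagnosis: Thursday was just one day after dosing ended. The preliminary difference therefore probably combines the loss of microglia with the loss of dorsal root ganglion macrophages, which also support pain. A 21-day gap shields monocytes and skin macrophages but leaves the ganglion population open to ablation. Spinal sections cannot reveal this, and neither can the similar first phases, since removing macrophages can also selectively blunt phase two.

Consequence: The difference may overstate the microglial effect and leave the new experiment underpowered. The bias has not been measured, so obtain a new estimate.

Remedy:

1. Schedule behaviour for the third day after the final dose, which is Saturday for a Wednesday finish. The ganglia should have regained their macrophages while spinal microglia are still largely missing.
2. Compare regimens. This timing applies to four intraperitoneal tamoxifen injections (150 mg/kg), a pause of three weeks or more, and two toxin injections (50 µg/kg), with 48 hours between injections in each series.
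3. Check the timing locally, as its evidence base is narrow. Sample roughly six mice before toxin and six on each of days 2, 3 and 4. Use Iba1 for dorsal horn and lumbar ganglia, and F4/80 for paw skin.
4. Calculate density relative to control, and take the first day when only the spinal value remains well below one.
5. On that day, confirm that a fresh cohort matches toxin-treated controls on the rotarod and in baseline mechanical and thermal thresholds. Then give formalin and score it.
6. Stain cord, ganglia and skin from these very animals before accepting their data.
7. Use the new difference, d, and standard deviation, s. For 80% power at a two-sided 5% level, allow about 16 × (s/d)² mice per group.

Scope: The application should note that brain microglia are removed too, and that recovered macrophages may be functionally abnormal. Pain models lasting several days outlast this window and need an additional approach.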